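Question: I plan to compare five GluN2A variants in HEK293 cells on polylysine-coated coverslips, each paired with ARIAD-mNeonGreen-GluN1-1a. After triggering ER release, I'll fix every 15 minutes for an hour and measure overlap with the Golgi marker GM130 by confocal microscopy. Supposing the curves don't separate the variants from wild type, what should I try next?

Best answer: Each of your time points counts molecules in a place they can also leave. Such counts depend on length of stay, so a busy route can look unused. People labelling new mitochondrial protein in T cells meet this during warm washes, when cells that destroy the protein fastest seem to have made the least.

For you, receptors that spend little time in the Golgi would resemble receptors stuck in the ER, hiding real defects. Indeed, wild-type GluN1/GluN2A, unlike GluN1/GluN3A, can give a flat GM130 curve while reaching the surface by 60 minutes. Whether it hurries through, goes around or exports only a small fraction is unsettled.

Try surface staining next. Give 1 µM ligand for 60 minutes, fix for seven minutes in 4% paraformaldehyde, and apply anti-mNeonGreen without permeabilizing. Divide each cell's surface signal by its native fluorescence and normalize to released wild type. Not every lab gets the flat curve, so check your wild type both ways, and confirm that GluN1/GluN3A gives Golgi enrichment at 30 minutes.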